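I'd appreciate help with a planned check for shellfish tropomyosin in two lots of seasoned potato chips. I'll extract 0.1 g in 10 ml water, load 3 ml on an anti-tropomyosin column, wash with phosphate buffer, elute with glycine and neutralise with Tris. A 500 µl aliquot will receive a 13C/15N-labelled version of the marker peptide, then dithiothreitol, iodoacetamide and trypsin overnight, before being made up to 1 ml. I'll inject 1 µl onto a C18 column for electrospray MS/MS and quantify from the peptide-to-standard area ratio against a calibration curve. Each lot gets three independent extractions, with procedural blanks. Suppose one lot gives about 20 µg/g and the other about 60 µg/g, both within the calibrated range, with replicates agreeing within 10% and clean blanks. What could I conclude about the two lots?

A wrong result with clean blanks and tight replicates would require a reproducible bias. One candidate is ion suppression or enhancement by seasoning, glycine, Tris or digestion reagents. However, the affinity wash removes most food components, the polar reagents largely elute early from C18, and only 1 µl is injected. More decisively, the 13C/15N peptide coelutes with the marker and experiences the same ionisation conditions. Even if both signals were halved, their ratio would hold. Suppression would have to push the peaks towards the noise to matter, which is unlikely with precise, in-range results.

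The steps that the standard cannot see are extraction, antibody capture and release of the peptide by trypsin, since it is added after the column and needs no digestion. Water may recover tropomyosin incompletely from processed food, and consistent losses would leave the replicates looking good. Tropomyosin is nevertheless heat-stable and comparatively extractable, and similar chips should suffer similar losses. Erasing the observed difference would require recovery to differ threefold between lots, which is improbable without a major change in ingredients or processing.

Column saturation is also worth sizing. Each load represents 30 mg of chips, so the results correspond to only about 0.6 and 1.8 µg of tropomyosin. These are modest loads, and saturation would compress the difference between lots instead of creating it.

The supported conclusion is that both lots contain shellfish tropomyosin, at measured levels of about 20 and 60 µg/g, and that the second contains roughly three times as much in the material sampled. Ionisation effects do not undermine that reading. Unless the calibration already includes the whole preparation, the values should be reported as uncorrected for recovery and may be somewhat low. Spiking chips with intact tropomyosin before extraction would help estimate that shortfall.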